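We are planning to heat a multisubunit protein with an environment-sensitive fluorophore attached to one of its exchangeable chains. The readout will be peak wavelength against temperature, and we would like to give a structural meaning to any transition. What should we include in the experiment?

Include the labelled chain by itself. Myosin's AEDANS-labelled essential light chain is roughly 5 nm bluer when unbound, so release can mimic burial, and you need to know whether yours is similar.

Strip out unreacted dye, compare replicate spectra of the lone chain and unheated assembly under identical conditions, and heat the lone chain too. If it is never bluer, pursue burial or aggregation for any blue step. If it ever is, require independent evidence matching release to the step's timing and size. Lacking that, report a local thermal change and leave both open.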